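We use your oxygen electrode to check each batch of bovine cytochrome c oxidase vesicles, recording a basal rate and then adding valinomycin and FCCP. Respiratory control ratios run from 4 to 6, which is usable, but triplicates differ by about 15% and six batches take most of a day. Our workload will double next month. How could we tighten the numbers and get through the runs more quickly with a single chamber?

I'd start with the wash between runs, because ionophore carryover is the likeliest source of scatter. Valinomycin and FCCP cling to the chamber, stopper and stir bar, raising the next basal rate. If the first run of the day gives the best ratio of its triplicate, that's a good clue. Use an aspirator to rinse with 70% ethanol (if your chamber tolerates it), then 1% fatty acid-free BSA, then water three times. Keep a separate syringe for ionophores.

Next, see which rate varies. If both move together, mix the vesicles before sampling and pipette at least 10 µL. If only the basal rate wanders, drift and ascorbate autoxidation probably matter, so record a substrate-only slope before adding vesicles and subtract it from both rates. Make one substrate recipe standard, typically 20 to 40 µM cytochrome c, 5 mM ascorbate and 0.1 to 0.2 mM TMPD, with the reductants fresh daily.

For speed, keep your potassium-containing buffer air-saturated in the circulating bath so that each fill needs little equilibration. Record one minute of background and 90 seconds of basal rate, then add premixed valinomycin and FCCP at your usual concentrations and record another minute. Fit the same time windows throughout, and use enough vesicles to consume about 5% of the oxygen per minute before uncoupling. With washing, aim for eight minutes per run.

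Once repeats agree to about 5%, switch to duplicates, adding a third only when they differ by over 10% or straddle your pass mark. Twelve batches should then take about four hours, including a reference batch at the start and end.

If that's still too slow, screen by following oxidation of about 20 µM reduced cytochrome c at 550 nm, with and without ionophores, omitting ascorbate and TMPD. Disposable cuvettes or plates eliminate carryover, but the ratios may differ, so compare several batches by both methods before setting a cutoff.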